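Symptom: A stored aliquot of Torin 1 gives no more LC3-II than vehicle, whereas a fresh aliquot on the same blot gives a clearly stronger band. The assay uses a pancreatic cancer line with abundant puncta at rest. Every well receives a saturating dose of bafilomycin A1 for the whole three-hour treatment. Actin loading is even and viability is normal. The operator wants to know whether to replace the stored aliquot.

Bafilomycin is present in every well, so lysosomal clearance is already blocked. When lysosomes are working, highly autophagic cells can respond to active mTOR inhibitor by destroying LC3-II faster, and a flat or weaker band need not mean bad drug. That cannot account for this blot. Here the extra band intensity reports extra formation, and the fresh aliquot shows the expected increase. Take the missing increase at face value as a sign of lost activity. Set the stored aliquot aside, repeat once with a phospho-S6 blot from bafilomycin-free wells, and replace it if it fails again.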